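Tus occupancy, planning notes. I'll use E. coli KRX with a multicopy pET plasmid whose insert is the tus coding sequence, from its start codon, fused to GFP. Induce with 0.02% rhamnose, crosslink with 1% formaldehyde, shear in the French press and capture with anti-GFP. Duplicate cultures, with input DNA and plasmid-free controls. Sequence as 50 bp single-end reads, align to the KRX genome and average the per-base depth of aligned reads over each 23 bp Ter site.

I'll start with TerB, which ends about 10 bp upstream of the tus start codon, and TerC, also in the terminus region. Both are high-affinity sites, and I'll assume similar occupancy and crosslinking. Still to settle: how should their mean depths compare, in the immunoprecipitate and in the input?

TerB and TerC should have roughly equal mean depths in the immunoprecipitate, both strongly enriched. In the input they should also be roughly equal, at ordinary terminus-region coverage.

The two sites lie close enough on the chromosome to have nearly the same copy number. Given similar occupancy and crosslinking, anti-GFP should recover similar amounts of each, with modest differences from shearing and library bias. The plasmid-free controls should show no enrichment at either.

Could the many plasmid copies of tus inflate TerB? Their reads will certainly align to the chromosomal gene, producing a tall block of coverage, especially in the input. To affect my measurement, though, those reads must cover bases within TerB. The insert begins at the start codon, so the plasmid contains neither TerB nor the roughly 10 bp gap. A read crossing the insert's upstream junction contains vector sequence and will normally be clipped there or fail to align. A chance match might extend it by a base or two, well short of the site. Since I am averaging the depth of aligned bases over just the 23 bp, without extending reads or using broad windows, the plasmid signal stays outside the measurement.

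I can therefore compare the sites as planned. The tus coverage will appear as a sharp step beside TerB, while the TerB/TerC ratio should be near 1 in both libraries, giving similar enrichment over input.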